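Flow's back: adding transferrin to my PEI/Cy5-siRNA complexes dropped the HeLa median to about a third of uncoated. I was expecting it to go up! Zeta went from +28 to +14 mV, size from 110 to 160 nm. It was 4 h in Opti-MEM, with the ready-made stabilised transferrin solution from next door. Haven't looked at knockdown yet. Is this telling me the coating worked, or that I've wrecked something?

It could be either, but my best bet is that transferrin is on the particles and shielding their charge. The lower zeta and larger size fit that. Uncoated PEI sticks to cells so well that receptor uptake often doesn't make up for the lost charge, so a drop is plausible even with working targeting.

Before repeating it, though, read the label on that stabilised solution. If it contains BSA or another carrier protein, you may have coated largely with that, which would give the same size and zeta changes. Surfactant can also reduce uptake, as can azide if enough carries over. Check that it's human holo-transferrin too, since the iron-free apo form binds the receptor poorly at neutral pH. Fresh solution from additive-free holo-transferrin powder fixes all of these.

The other catch is that Opti-MEM contains transferrin, which competes for the receptor, along with any unbound protein in your preparation. Use plain DMEM, with a 30 minute preincubation to clear the receptors.

Next time, compare uncoated complexes with ones coated in the borrowed solution, clean holo-transferrin, and BSA at a similar zeta. Run each with and without about 1 mg/mL free holo-transferrin, for one hour to favour receptor uptake. If clean transferrin beats BSA and competition removes that advantage, you have targeting. If it also beats the borrowed solution, blame the bottle. Wash with heparin before flow to reduce surface-bound signal, and compare the preparations' Cy5 fluorescence in case coating changes quenching.

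If transferrin behaves just like BSA, try a few lower coating ratios, then fall back on a covalent transferrin-PEI conjugate. Do run knockdown at 48 hours against a scrambled control before abandoning anything, because total Cy5 uptake is a poor guide to how much siRNA reaches the cytosol.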